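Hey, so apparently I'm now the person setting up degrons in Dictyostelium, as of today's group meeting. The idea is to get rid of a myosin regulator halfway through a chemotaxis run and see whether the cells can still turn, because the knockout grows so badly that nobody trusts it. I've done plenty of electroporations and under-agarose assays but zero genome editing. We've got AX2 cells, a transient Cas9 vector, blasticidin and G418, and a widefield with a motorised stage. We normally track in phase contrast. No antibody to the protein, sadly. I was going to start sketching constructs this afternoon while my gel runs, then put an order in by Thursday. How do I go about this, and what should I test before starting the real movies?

I'd try AID2, using OsTIR1(F74G), a mini-AID tag and 5-Ph-IAA, but prove it on a reporter before editing your gene. I wouldn't assume it transfers to Dictyostelium at 22 °C, and dTAG is a bigger gamble because its compounds are built for mammalian ligases.

For Thursday, order the ligand, codon-optimised TIR1, mini-AID-GFP for the reporter, mini-AID-HA for your gene, an anti-HA antibody, and oligos for two guides near the stop codon, unless the C terminus is functionally important. HA gets round your missing antibody. Since you track in phase, leave GFP off the regulator. Its bulk may partly disable the protein, so that control cells already turn badly and depletion seems to do little. Ask the Dicty Stock Center for expression vectors and a floxed blasticidin cassette.

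First, express TIR1 and the reporter under G418, usually 10 to 20 µg/mL. Try 0.1, 1 and 10 µM ligand over two hours, with vehicle and no-TIR1 controls, and follow loss by imaging and anti-GFP blot. Test in chemotaxis-competent cells too, using buffer or low-fluorescence medium because HL5 glows. You need depletion well within one run.

If that works, electroporate AX2 with Cas9 and a donor carrying a flexible linker, mini-AID-HA, the blasticidin cassette and roughly 500 bp arms, with the guide site disrupted. Select at 10 µg/mL blasticidin and clone. AX2 is haploid, so one correct insertion usually does it. Sequence both junctions, confirm the untagged gene is gone and keep two clones. Add TIR1 afterwards, since transient Cas9 vectors commonly use G418 too, then time depletion by anti-HA blot.

Before real movies, run AX2, TIR1-only cells and both clones with and without ligand in your actual turning assay, at least three times. Untreated clones should grow and turn like AX2, and ligand shouldn't affect TIR1-only cells. Even a small tag can do harm, and normal growth doesn't guarantee normal turning, so move the tag if they fall short. Measure depletion under the agarose, using reporter cells for delivery and HA staining for the regulator, because diffusion delays delivery and additions can disturb the gradient. If it's too slow, cast ligand into the gel or use a perfusion chamber. Track in phase, and score the fraction moving and speed separately from turning, ideally after moving the attractant source.

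If the reporter won't degrade, try rapamycin-induced FKBP/FRB trapping on mitochondria, with a drug-only control. Doxycycline-controlled expression in the knockout is another fallback, though too slow for a mid-run switch.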